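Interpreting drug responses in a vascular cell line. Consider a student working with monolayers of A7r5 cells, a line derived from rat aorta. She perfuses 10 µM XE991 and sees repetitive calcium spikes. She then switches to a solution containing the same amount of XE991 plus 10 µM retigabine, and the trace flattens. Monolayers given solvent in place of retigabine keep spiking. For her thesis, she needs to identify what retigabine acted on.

Measure the Kv7 current that survives XE991 before proposing any second site of action. Treating the blocker as an off switch fails because its potency differs among subunits. At 10 µM it suppresses Kv7.4 so well that retigabine recovers very little. Channels containing Kv7.5 keep something like half their current, so an opener that more than doubles it will overshoot the original level. Losing half can still provoke vigorous spiking.

The student should first establish the dominant subunits with quantitative PCR and supporting immunostaining. She should then clamp cells at a relevant voltage and record in vehicle (Iv), XE991 (Ix) and the mixture (Ir), using Kv7.4-expressing cells for comparison. For the isolated Kv7 current, Ix/Iv gives the fraction spared. Recovery is (Ir − Ix)/(Iv − Ix), and it reaches one when rescue is complete.

Not every laboratory finds this pattern, and the explanation rests largely on transfected channels, so she should test it in her monolayers. Rescue predicts repolarization as the spikes end, and a weaker effect as block increases. Persistence after demonstrably near-complete block points elsewhere.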